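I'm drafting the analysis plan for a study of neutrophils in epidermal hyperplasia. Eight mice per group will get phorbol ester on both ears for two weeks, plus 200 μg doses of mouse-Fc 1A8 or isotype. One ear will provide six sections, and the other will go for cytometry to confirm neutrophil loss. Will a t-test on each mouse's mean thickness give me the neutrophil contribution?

You are equating the effect of a treatment with the effect of losing its target. A test compares everything that differs between groups, so if the treatment also enlarges some other population, that influence is folded into the estimate, however many replicates you have.

Mouse-Fc 1A8 can produce monocytosis in blood and skin alongside essentially complete depletion. We don't know the reason, or whether thickness responds. Your estimate could shrink through compensation, or reflect a difference made by monocytes.

Keep the mouse as your unit, but write in a prior test for monocyte gains and losses. Obtain neutrophil and monocyte counts per ear, and per microliter at baseline, 24 hours after dosing and before redosing. Calculate depleted-to-control ratios with confidence intervals. Specify that a monocyte rise triggers a repeat with, say, rat 1A8 and its own control, verified to lower tissue neutrophils substantially without moving monocytes.

Then fix the interpretations in advance. The same effect with both antibodies supports a neutrophil contribution, and none with either argues against it. An effect with rat antibody alone suggests compensation. One with murinized antibody alone stays unresolved, since deeper depletion or monocytosis could explain it.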